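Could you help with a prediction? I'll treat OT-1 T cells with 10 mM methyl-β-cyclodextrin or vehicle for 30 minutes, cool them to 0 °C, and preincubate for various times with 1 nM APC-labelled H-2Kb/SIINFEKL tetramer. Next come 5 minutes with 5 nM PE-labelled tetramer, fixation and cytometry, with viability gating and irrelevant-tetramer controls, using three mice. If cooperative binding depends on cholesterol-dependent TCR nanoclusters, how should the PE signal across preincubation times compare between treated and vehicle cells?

I picture two competing effects: the first tetramer makes neighbouring TCRs bind better, but it also progressively occupies them. Dispersing the clusters should remove the help and leave the competition.

What else does cyclodextrin do? It can extract some phospholipid and shed membrane, so I wonder about receptor loss. Fewer receptors would lower staining at every time point, which largely cancels when I normalise each treatment to its own zero-preincubation value. To erase a rise, the loss would have to leave TCRs too sparse to cooperate or staining near background. That seems unlikely after 30 minutes, and staining parallel aliquots for TCR and CD8 would check it.

Cholesterol depletion also makes cells fragile, and damaged cells bind streptavidin reagents nonspecifically. The viability gate and irrelevant tetramer cover that, provided a fixable dye goes on before fixation. I'd wash out the cyclodextrin and avoid serum, which could restore cholesterol. Cooling limits both that recovery and internalisation, while fixation comes after binding in both groups.

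The labels could interact too, since APC can quench nearby PE. That would be stronger in intact clusters, so it would trim the vehicle rise and couldn't create it.

I expect vehicle cells to show PE rising above baseline at short preincubations, then falling as occupancy wins. Treated cells should lose most or all of that rise, giving a flat or declining curve. Their absolute staining may also be lower because dispersed TCRs bind tetramers less avidly, but the missing rise is the informative result.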